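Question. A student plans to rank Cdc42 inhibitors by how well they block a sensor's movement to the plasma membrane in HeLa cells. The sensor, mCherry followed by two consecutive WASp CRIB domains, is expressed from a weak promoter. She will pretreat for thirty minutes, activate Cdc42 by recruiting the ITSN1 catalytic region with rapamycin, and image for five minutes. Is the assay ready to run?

Model answer. Excess sensor can hide relocation, but the weak promoter addresses that. More important is that the probe repeats a binding module. Linked modules hold on together, which can strengthen incidental attachments along with the intended one. WASp interacts with phosphoinositides, so membrane lipids are a plausible, though untested, second attachment here. A sensor already at its destination probably has less room to respond, making partial and complete inhibition hard to separate.

The assay is not ready, because back-to-back WASp CRIB domains sit on the membrane of unstimulated HeLa cells even with a weak promoter. She should fuse one domain to dimericTomato, or put the fluorescent protein between the two. Both partly prevent the resting rim, and give roughly 30% and 20% cytosolic depletion respectively, against 15% for a single domain. Before adding inhibitors, she should image each beside free fluorescent protein, reject any with a strong rim, and confirm a response to rapamycin.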